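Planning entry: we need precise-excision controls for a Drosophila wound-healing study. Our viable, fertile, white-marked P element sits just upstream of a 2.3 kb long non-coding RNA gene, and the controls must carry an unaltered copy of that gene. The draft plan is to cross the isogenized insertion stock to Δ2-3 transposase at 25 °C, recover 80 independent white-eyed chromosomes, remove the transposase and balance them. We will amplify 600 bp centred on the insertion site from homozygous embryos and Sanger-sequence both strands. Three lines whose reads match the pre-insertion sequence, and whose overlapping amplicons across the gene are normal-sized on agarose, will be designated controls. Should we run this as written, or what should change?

What we would have on file is white eyes, 600 bp of correct sequence and some bands of the right length. What we need is an unchanged 2.3 kb gene. Our reads extend only about 300 bp towards it, so at least 2 kb would be judged on agarose, where substitutions and small indels are invisible. That matters only if excision can change sequence out there while leaving a perfect junction.

It can, because of how the break is repaired. Simple end joining usually leaves a footprint, and copying the sister chromatid restores all or part of the element. Clean pre-insertion sequence commonly comes from copying the homologue, and conversion tracts can run for a kilobase or more. By selecting perfect junctions, we therefore enrich for chromosomes that may have acquired part of the homologue's gene. Isogenizing the insertion stock doesn't protect us, since the homologue in the excising fly comes from the transposase cross. We haven't established whether its allele differs, and in a non-coding RNA we couldn't readily call any difference harmless. Three independent lines could all share the same imported variant.

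The other worries are mostly covered. Retained P fragments and flanking deletions would alter or abolish the amplicons. A balancer allele could masquerade as a clean excision, but using homozygous embryos prevents that. A local reinsertion within the gene would disrupt an overlapping product, and removing the transposase stops further movement. Eighty chromosomes should supply enough candidates, and since we already amplify across the gene, closing the gap costs only a few more reads per line.

We should keep the crosses but change the acceptance test. Sequence the overlapping amplicons from the insertion site through the whole gene, in both candidates and the isogenized insertion stock, and designate three lines with a restored junction and a gene identical to that stock's. Imported variants are a risk rather than a certainty, but I am confident the draft screen could miss them.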